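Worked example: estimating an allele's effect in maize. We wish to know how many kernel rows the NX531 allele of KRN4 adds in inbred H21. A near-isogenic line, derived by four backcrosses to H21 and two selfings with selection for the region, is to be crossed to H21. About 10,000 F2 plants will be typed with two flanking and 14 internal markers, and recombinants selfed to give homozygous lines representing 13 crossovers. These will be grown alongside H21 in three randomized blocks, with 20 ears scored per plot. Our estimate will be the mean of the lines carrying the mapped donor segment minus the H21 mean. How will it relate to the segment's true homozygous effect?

The carrier lines and H21 are both homozygous, so their difference measures the effect of replacing both copies of the segment, plus that of any other donor DNA they retain.

Could that other DNA matter? Four backcrosses leave roughly 3% donor genome away from the selected region. The further cross to H21 halves this to about 1.5% in the average recombinant line, and unlinked remnants segregate independently of KRN4. To distort the estimate appreciably, a sizeable row-number locus would have to lie in that small remainder. This is unlikely, and it would also tend to reveal itself as differences among lines with the same KRN4 genotype, including the noncarriers. Nearby donor DNA is broken up by the 13 crossovers and tracked by the markers.

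Each line contributes 60 ears across three randomized blocks. With an ear-to-ear standard deviation of roughly 1.5 rows, and some plot variation, the difference should have a standard error of a few tenths of a row.

The estimate should therefore match the segment's true homozygous effect in H21, which is twice its additive effect, to within ordinary sampling error.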